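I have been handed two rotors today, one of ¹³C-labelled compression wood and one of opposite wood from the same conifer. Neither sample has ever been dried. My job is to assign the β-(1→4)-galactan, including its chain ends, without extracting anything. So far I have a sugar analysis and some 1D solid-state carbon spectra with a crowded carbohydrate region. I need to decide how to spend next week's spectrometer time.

My instinct is fast-recycle, direct-polarisation INADEQUATE, but that relies on mobile galactan. In compression wood it is relatively immobile and disordered even without drying, so I would get broad fragments overlapping cellulose.

I will record cross-polarisation proton-driven spin diffusion spectra of both samples, mixing for 30 ms to stay mostly within residues. At the galactose C4 shifts, 78.5 ppm (4-linked) and 69.5 ppm (terminal), I will calculate compression slice − k × opposite slice. I'll first set k by matching cellulose at 89 ppm, then assign only peaks that hold their positions as k changes.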